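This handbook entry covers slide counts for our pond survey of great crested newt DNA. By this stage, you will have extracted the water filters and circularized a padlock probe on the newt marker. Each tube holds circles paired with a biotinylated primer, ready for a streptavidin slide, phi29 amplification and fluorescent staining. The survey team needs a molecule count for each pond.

The usual choice is plain phi29 buffer, but it lets products sprawl over these slides as dim patches with multiple peaks. Software overlooks some and splits others. The essential change is to include 15% PEG 4000 while the DNA is being made.

1. Bind the circles for two hours at 37 °C in capture buffer (5 mM Tris at pH 7.5, 1 M NaCl, 0.5 mM EDTA, 0.05% Tween-20), then wash twice. About half will stay. Do not dry samples on, because nearly all the circles would go undetected.

2. Combine 27.75 µl of water, **15 µl of 50% PEG 4000**, 5 µl of 10× phi29 buffer, 1.25 µl of 10 mM dNTPs and 1 µl of phi29 polymerase at 10 U/µl. This mix yields roughly one bright, round spot per bound circle. PEG may let the strand coil by keeping it off the surface, though that is unproven. Skip compaction oligonucleotides, which give far fewer spots alone and add nothing to PEG.

3. Amplify for two hours at 37 °C, sealed and humidified to prevent evaporation. Wash twice. The spots keep their shape once PEG is gone.

4. Label the products for ten minutes at 37 °C using 100 nM detection oligonucleotide in capture buffer with 10% dextran sulfate. Wash to remove free label.

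5. Photograph three or more fields at 20× to average out local variation. Multiply the mean count by well area over field area to get the total.

6. Check detection by digital PCR across the ligation junction. Input minus unbound circles should roughly match the spot total. Calibrate ligation and capture losses separately, since this match covers only bound circles.

7. Confirm proportional counting with serial dilutions, looking for a log-log slope near one. Depending on the chamber, about 1 fM to 10 pM is usable. Spots merge above that.

8. When changing slides, test 0, 10, 15 and 20% PEG for spot number, brightness and roundness, because 15% is established for only one slide type.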